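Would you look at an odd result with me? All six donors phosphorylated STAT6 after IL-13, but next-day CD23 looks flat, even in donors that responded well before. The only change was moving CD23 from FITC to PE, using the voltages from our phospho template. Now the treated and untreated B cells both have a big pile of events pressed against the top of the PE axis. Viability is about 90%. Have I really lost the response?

Probably not. My bet is that PE is off scale. It is much brighter than FITC, and a voltage chosen for a dim phospho signal can easily push CD23 past the detector's limit. Once both samples hit that ceiling, they look alike however much they really differ.

First check whether the pile sits at the instrument's maximum value or just at the edge of your plot. If it's only the display, widen the axis. True saturation can't be undone in software, and it also spoils compensation for those events.

If you have stained cells left, rerun an untreated and treated pair from a known responder. Lower the PE voltage in roughly 50 V steps until the brightest treated cells sit five to ten times below the maximum. If the pair separates, you have your answer. Rerun your compensation controls at the new settings, making sure the PE control is on scale and at least as bright as your samples, then acquire all six donors.

Before the next experiment, titrate the PE antibody over five or six twofold dilutions on treated and untreated cells, include a tube with everything except CD23, and save a separate template. Many resting B cells already express CD23, so compare median fluorescence as well as percent positive. If PE remains awkwardly bright, going back to FITC is perfectly reasonable.

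If the tube without CD23 is also very bright, look for spillover or a compensation error. If everything is on scale but still flat, stain the same cultures with both conjugates and include IL-4 at 20 ng/mL as a positive control. A response with FITC alone implicates the new antibody, so check whether the clone changed. A response to IL-4 alone calls for fresh IL-13 and a 48 hour reading.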